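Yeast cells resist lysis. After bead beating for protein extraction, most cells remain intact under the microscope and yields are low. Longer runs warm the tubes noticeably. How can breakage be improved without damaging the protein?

The likeliest problem is too few beads or too much liquid, which lets cells escape the collisions. Correct the loading first, then beat in short bursts with cooling between them.

For a 2 mL screw-cap tube, start with about 100 µL of packed cells, 300 µL of cold lysis buffer with protease inhibitors, and 0.5 mm acid-washed glass beads up to just below the meniscus. Leave plenty of headspace. Run five or six 30 second bursts at about 6 m/s, with at least two minutes in ice water between them. Add PMSF just before starting because it decays quickly in water, and add detergent afterward because foam cushions impacts and denatures protein.

If breakage remains poor, check these in order:

- The beads may be wrong. The 0.1 mm size used for bacteria works poorly on yeast, while denser 0.5 mm zirconia beads hit harder than glass.
- Agitation may be too weak. A vortexer often needs eight to ten 30 to 60 second rounds at full speed, and multitube adapters are gentler still, so borrow a dedicated homogenizer if possible.
- The cells may be too old. Stationary cells have tougher walls, so harvest at OD600 0.5 to 1 if the experiment allows.

To find the limiting factor quickly, split one pellet between the current and revised conditions and inspect every two bursts under phase contrast. Broken cells appear as dark ghosts that are easily mistaken for intact cells in brightfield. Stop at about 80% breakage or when soluble protein plateaus, and rinse the beads with a little buffer to recover trapped lysate.

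If that fails, grinding under liquid nitrogen is the best fallback for native protein. Zymolyase spheroplasting is gentle too, but can introduce proteases. For Western blots alone, skip the beads: incubate cells in 0.1 M NaOH for five minutes at room temperature, pellet, and boil for three minutes in SDS sample buffer.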